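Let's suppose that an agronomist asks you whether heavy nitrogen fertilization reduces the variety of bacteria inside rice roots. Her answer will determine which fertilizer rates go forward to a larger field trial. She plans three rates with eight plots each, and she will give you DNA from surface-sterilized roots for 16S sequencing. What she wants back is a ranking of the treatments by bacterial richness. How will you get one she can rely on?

Richness depends on how many bacterial reads you examine, and much of the DNA in those tubes will be rice. Your primers will copy its plastid and mitochondrial rRNA genes too. You can delete those reads later, but you cannot recover the bacteria they displaced, and a poorly sampled root will look like a species-poor one.

So begin small. Take about three extracts and a blank, amplify V5–V7 with the chloroplast-discriminating pair 799F/1193R, excise the bacterial band and sequence it. This is the step I most want you to remember. That treatment almost clears host reads from poplar and olive, yet for reasons still obscure it leaves over nine in ten in tomato galls. If your libraries are nearly all bacterial, keep it.

Otherwise, see which organelles turn up and design blocking oligos for them, identical to the rice genes and poorly matched to bacteria. They anneal to the host template and suppress its amplification, while a C3 spacer on the 3′ end stops them acting as primers.

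They go into the first PCR. You can use 25 µL with a high-fidelity enzyme, 25 ng of template and each primer at 0.2 µM. Five to ten times as much blocker as primer is merely an opening bid, so adjust it along with the annealing temperature. Follow with bead cleanup, size selection and indexing.

Now test it. Blockers do enrich bacteria in rice roots, but laboratories have had different outcomes, and maize embryos gain little. Sequence the same extracts blocked and unblocked, and confirm that the bacterial share climbs. Since blocking could distort the community a little, also confirm at equal bacterial depth that no taxa keep vanishing. If it fails, redesign, sequence deeper or try a peptide nucleic acid clamp.

Finally, find the bacterial depth where rarefaction curves flatten, and divide it by your lowest bacterial fraction. Buy at least that many reads per sample. Hold the region and protocol fixed across all twenty-four plots, since primers shape the profile, and rank the treatments at equal bacterial depth.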